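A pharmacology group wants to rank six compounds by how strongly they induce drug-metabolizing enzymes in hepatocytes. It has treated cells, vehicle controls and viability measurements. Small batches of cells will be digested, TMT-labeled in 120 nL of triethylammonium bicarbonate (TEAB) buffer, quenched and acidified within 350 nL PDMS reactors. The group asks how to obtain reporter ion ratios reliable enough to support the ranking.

**1. What would most people try first, and why might it spoil the ranking?**

They would quench with hydroxylamine, add formic acid and compare reporter signals. In PDMS, those reagents can darken channels and generate bubbles. Sample displaced from one reactor could then make a strong inducer look weak.

**2. How should the group finish the reactions?**

It should quench with Tris, an amine that uses up unreacted TMT. After an hour of labeling, each reactor receives 40 nL of 200 mM Tris at pH 8, giving 50 mM. Slow mixing calls for a full hour of shaking. Adding 160 nL of 10% formic acid then gives 5% in 320 nL, ready for pooling and C18 cleanup. The TEAB needs no replacement.

**3. What must be checked before ranking compounds against vehicle?**

Peptide losses from the bubbling have never been measured, so no correction factor exists. A blank chip should remain clear through acidification, and unlabeled peptide introduced after Tris should gain no tags. If it does gain them, the quench needs more time or more Tris.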